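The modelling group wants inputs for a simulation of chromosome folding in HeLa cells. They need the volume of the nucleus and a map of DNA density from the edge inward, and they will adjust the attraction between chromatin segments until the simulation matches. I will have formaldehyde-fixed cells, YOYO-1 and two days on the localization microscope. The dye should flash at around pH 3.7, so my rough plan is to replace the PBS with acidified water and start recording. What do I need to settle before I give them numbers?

The weak point is my swap into acid. Fixation won't stop these nuclei from shrinking, and in water at pH 3.6 I should expect to lose about 40% of their volume within ten minutes. The same DNA in 0.6 of the space looks about 1.7 times as dense. The modellers would be fitting their attraction to packing that I had caused.

Could I just divide the volumes by 0.6? That would be my first try with old acidified-water data, but it isn't validated, and I couldn't assume that rescaling restores the density map. It is better to reach the acid slowly, which distorts nuclei much less.

1. I'll permeabilize the fixed cells, treat them with RNase, stain with 12 nM YOYO-1 for 45–60 minutes and wash.
2. I'll seal them in PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. It must be fresh, because aged buffer is already acidic. Pyranose oxidase won't do, since it doesn't acidify.
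3. I'll wait three to five hours, following pH in a parallel preparation. It should pass below 4 around three hours and settle near 3.7 by five.
4. I'll record under 1–2 kW/cm² near 490 nm once isolated flashes appear, typically at about a fifth of the starting fluorescence.

I also expect denser localizations this way, though the enzyme's removal of oxygen could explain that.

They need absolute dimensions, and the protection is established at confocal resolution, so finer distortion remains possible. I'll pulse some cells with 10 µM EdU for 12 minutes and attach a spectrally separate dye after fixation. Then I'll compare volume and nearest-neighbor focus spacing in 3D confocal stacks of the same nuclei, in plain PBS and after acidification. About a tenth fewer foci should be detectable afterward, which inflates spacing and can hide contraction.

I'll seal the samples in the morning, record in the afternoon and send the volume check along with the map.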